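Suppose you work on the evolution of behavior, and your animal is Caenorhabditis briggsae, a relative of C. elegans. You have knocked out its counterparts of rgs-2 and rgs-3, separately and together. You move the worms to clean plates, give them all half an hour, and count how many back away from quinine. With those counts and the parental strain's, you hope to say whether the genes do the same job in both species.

Now, what would that design tell you in C. elegans itself? There, the singles have gone from looking defective to looking hypersensitive by half an hour, but the double needs 45 to 60 minutes. You could call it insensitive simply because you stopped early. Matching the waits cannot protect you when the switching time depends on genotype.

So follow every strain for at least an hour. Use separate worms at 10, 30, 45 and 60 minutes off food, with wild-type briggsae each time, because the baseline can fall. Offer buffer, weak quinine and strong quinine, starting with 1 and 10 millimolar. Count reversals within four seconds, in at least 40 animals per condition across three days.

Then subtract the matching wild-type fraction, plot the difference against time, and test the genotype-by-time interaction. If a curve is still rising, keep going.

Remember that the elegans timings rest on little evidence, and briggsae may switch later or never. Compare whole curves, and confirm them with fresh animals, before you claim the species differ.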